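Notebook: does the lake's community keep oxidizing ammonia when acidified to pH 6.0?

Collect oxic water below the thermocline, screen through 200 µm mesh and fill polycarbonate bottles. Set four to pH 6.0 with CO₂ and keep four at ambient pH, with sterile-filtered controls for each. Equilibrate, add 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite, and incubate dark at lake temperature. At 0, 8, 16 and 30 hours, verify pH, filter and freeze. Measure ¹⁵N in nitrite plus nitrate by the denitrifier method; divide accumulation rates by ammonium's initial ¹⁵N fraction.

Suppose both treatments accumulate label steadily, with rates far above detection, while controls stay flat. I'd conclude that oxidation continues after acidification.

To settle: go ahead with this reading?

For this reading to be wrong, labeled nitrite and nitrate would have to accumulate steadily without organisms oxidizing ammonia in the acidified water. Contamination of the tracer would give an offset at time zero rather than a slope. Abiotic oxidation in solution, or ammonium label carrying through the denitrifier analysis, should also appear in the sterile controls. Those controls lack particles, but appreciable mineral-driven ammonium oxidation seems unlikely in dark, oxic lake water.

Could the bottles have escaped the treatment? Loss of CO₂ would raise the pH, but that is checked at every sampling. A brief spell of activity before the acid took effect would give a flattening curve, whereas here the tracer follows equilibration and accumulates for 30 hours. Cells might shelter in small aggregates that pass the mesh, but they are part of the community being tested.

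I also note that CO₂ adds inorganic carbon, which could help autotrophic nitrifiers and partly offset the fall in free ammonia. Likewise, 1 µM ammonium could stimulate oxidation if the ambient pool is small. Neither effect would show in the sterile controls, and both would matter for estimating natural rates or isolating the effect of pH. The claim, though, is only that oxidation continues under this acidification.

The nitrite addition looks harmless, since at pH 6.0 it gives roughly 2 nM nitrous acid, too little for me to expect meaningful toxicity. Measuring nitrite and nitrate together retains label that is oxidized onward. Dilution by regenerated ammonium, uptake of products or nitrite loss during freezing would tend to lower the apparent rate, so they cannot plausibly explain a strong positive result.

I would go ahead with the reading as planned. I am confident that the risk of a false positive is small, and that these results would show the community continuing to oxidize ammonia over 30 hours after acidification to pH 6.0 with CO₂.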